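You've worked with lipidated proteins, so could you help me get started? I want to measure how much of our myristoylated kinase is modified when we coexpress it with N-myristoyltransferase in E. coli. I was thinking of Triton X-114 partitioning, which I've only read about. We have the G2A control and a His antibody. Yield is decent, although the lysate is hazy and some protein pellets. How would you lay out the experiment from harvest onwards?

I would measure this by intact protein mass spectrometry. Myristate adds 210 Da, so the two forms are easily resolved, whereas one myristoyl chain may not pull a kinase into Triton X-114, and aggregates partition unpredictably.

Grow wild type with the transferase, wild type without it, and G2A with it. The second is your best unmodified standard. Make sure the His tag is C-terminal, since Gly2 must be exposed, and add about 100 to 200 µM myristate shortly before induction.

At harvest, save a whole-cell sample. Resuspend each gram of cells in 5 to 10 ml of 50 mM Tris, pH 8, 300 mM NaCl, 1 mM TCEP, protease inhibitors and nuclease, then sonicate on ice. Spin at 10,000 g for 15 minutes, and spin that supernatant at 100,000 g for 45 minutes. Blot equivalent portions of each fraction. The haze and pellet matter because modified kinase may bind membranes, so analysing only soluble protein could underestimate modification. Protein in the first pellet is more likely to be inclusion bodies.

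If much is membrane-bound, extract the lysate with 1% CHAPS or dodecyl maltoside before clearing. Purify on nickel resin, pool the whole elution, and give the facility about 20 µg, checking their detergent limits first. Avoid Triton in these samples. Divide the modified signal by the total for both forms, treating it as an estimate because recovery and ionisation can differ. Autophosphorylation adds steps of 80 Da, so phosphatase treatment simplifies the spectrum, and a peak 131 Da above the unmodified form means retained methionine. Analyse the pellet separately after purification in urea if it holds a substantial share.

Without mass spectrometry, reversed-phase HPLC on a C4 column often resolves the later-eluting myristoylated form. For a quick comparison by partitioning, mix cleared lysate with 2% precondensed Triton X-114 on ice, warm to 30°C for five minutes, spin warm and blot both phases, trusting only a shift absent from both controls.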